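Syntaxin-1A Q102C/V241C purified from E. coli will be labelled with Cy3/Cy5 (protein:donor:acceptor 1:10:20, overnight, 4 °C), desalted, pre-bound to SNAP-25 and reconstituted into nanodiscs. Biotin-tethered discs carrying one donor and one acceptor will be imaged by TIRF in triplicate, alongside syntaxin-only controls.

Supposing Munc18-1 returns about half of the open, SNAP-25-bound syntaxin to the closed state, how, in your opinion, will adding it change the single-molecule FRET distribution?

The obvious expectation is a transfer of molecules from low to high FRET. Residue 102 is in the Habc domain and residue 241 is in the SNARE motif. In closed syntaxin, Habc folds against that motif and brings the dyes close together. In the open, SNAP-25-bound form, Habc moves away on its linker and transfer falls.

This could be undone if the cysteines or their dyes disturbed folding or SNARE pairing. V241C deserves the closer look, because a bulky dye in the core of the helical bundle could weaken SNAP-25 binding and leave little open complex to start with. However, the inward-facing layer residues in that stretch are 237, 240 and 244. Position 241 flanks that core, where a dye on a flexible linker can extend into solvent, and it is one residue in an interface roughly 60 residues long. Q102C replaces a polar residue in a stable three-helix bundle, which is also a mild change. Neither is likely to prevent folding or assembly. The same labelled protein is measured before and after Munc18-1 addition, and comparison with the syntaxin-only controls will show the opening produced by SNAP-25.

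The straightforward prediction therefore holds. Adding Munc18-1 should reduce the area of the low-FRET peak by about half, with a matching gain in a high-FRET peak near the position of closed syntaxin in the controls. For illustration, a starting distribution of 80% low and 20% high would become about 40% low and 60% high. Because molecules are measured individually and Munc18-1 holds the closed state for much longer than a camera frame, the populations should remain resolved. Expect a bimodal histogram whose peaks stay roughly in place while about half of the open population moves into the high-FRET peak.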